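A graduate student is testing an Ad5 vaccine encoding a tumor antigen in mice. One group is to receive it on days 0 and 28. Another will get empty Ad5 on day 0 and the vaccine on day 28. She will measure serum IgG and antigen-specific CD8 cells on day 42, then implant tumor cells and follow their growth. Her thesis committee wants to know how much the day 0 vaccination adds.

**1. Most people would first subtract the empty-vector group from the twice-vaccinated group. Why does that fall short?**

It treats the empty injection as though nothing had happened. In mice, earlier Ad5 usually reduces or abolishes antibody and CD8 responses to an antigen later encoded by Ad5. Her controls will probably do worse than mice vaccinated just once, and the subtraction will count their loss as the prime's gain.

**2. Which groups and calculations would answer the committee?**

She needs four groups with matched dose, route and timing. A receives vaccine twice, B receives buffer then vaccine, C receives empty vector then vaccine, and D receives buffer twice as the tumor growth baseline. B is the essential addition and the primary comparator.

Using mean log titers, A − B is the total priming effect, C − B is the vector effect, and A − C is the antigen-specific effect. The last two add up to the first. She should estimate C − B separately for IgG, CD8 cells and tumor burden, with confidence intervals and two-sided tests. If A and C are similar and both beat B, vector exposure may account for much of the benefit.

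**3. What must she verify before trusting the answer?**

Before starting, she should confirm that the insert has a known CD8 epitope for her strain, since otherwise even peptide pools may detect nothing. Anti-Ad5 antibodies measured before the second injection will confirm exposure in A and C. She must also examine detection limits, because an absence of measurable tumors in both groups cannot show that they are equivalent.

Finally, she should read the direction of C − B from her own data, as laboratories have had mixed results. Antibodies can rise against epitopes displayed on the capsid fiber and, on limited evidence and for unknown reasons, against Friend virus antigens.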